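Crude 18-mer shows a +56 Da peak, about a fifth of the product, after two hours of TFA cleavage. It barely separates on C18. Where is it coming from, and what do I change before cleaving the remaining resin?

The extra 56 Da is almost certainly a tert-butyl group, most likely reattached during cleavage because scavenging was inadequate. Hold back the remaining resin while you work through these possibilities.

1. Tert-butyl cations released from protecting groups have alkylated Trp, Cys, Met or, less often, Tyr. Use fresh TFA/TIS/water/EDT at 92.5:2.5:2.5:2.5, about 20 mL per gram of resin, for two hours. DODT is a less smelly substitute for EDT. If you already used a thiol, try Reagent K (TFA/phenol/water/thioanisole/EDT, 82.5:5:5:5:2.5).

2. A tert-butyl protecting group survived on Thr, Ser, Asp or Glu. This becomes the favourite if you have none of the residues above, or used old TFA or too little cocktail. Cleave for three to four hours, replacing the cocktail halfway and keeping both filtrates.

3. The shift is really +57, from an extra Gly. Check the deconvoluted mass, since 1 Da is easily missed in multiply charged ions. Changing the cleavage will not fix this.

The quickest test is to treat a few milligrams of crude with fresh, scavenger-rich cocktail for another two hours and repeat the LC-MS. If the peak shrinks, suspect incomplete deprotection. If it persists, alkylation is likely, and MS/MS can locate it.

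Then cleave 20 mg portions of resin with the improved cocktail for one, two and four hours, and scale up the cleanest. Chill the cocktail before adding it, let it warm to room temperature, and precipitate promptly into ten volumes of cold ether. Avoid MTBE, which can itself contribute tert-butyl groups.

Keep the existing crude. A Met adduct often reverses in dilute acetic acid at about 40 °C over a day, whereas Trp alkylation is permanent. For purification, try a light load and a gradient of 0.25% acetonitrile per minute, or a phenyl-hexyl column. If you have to resynthesise, use Boc-protected Trp.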